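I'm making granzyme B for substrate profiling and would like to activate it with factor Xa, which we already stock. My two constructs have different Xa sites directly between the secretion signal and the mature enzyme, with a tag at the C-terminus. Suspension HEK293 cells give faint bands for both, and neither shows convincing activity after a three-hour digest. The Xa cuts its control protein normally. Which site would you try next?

Add trypsinogen's acidic, enterokinase-cleavable propeptide between the secretion signal and your existing Xa sites. Granzyme B made without this segment can express badly and appear inactive even with a serviceable site, so changing sites alone may get you nowhere. Keep your tag where it is, and keep the Xa cut flush with the mature N-terminus.

Make all four proteins together, and assess recovery separately from activity per milligram. Equal masses can contain very different amounts of activatable enzyme. This check matters because the benefit is established only with a prostate-specific antigen site, in two enzymes and one host.

Extend the digest into a time course lasting a day or more, including tubes without Xa, as three hours may be too short. At the plateau, calculate the ratio of activated to untreated Vmax. Verify propeptide removal on a blot and the junction by N-terminal sequencing.

Lastly, test any other proteases in your profiling samples. Expect enterokinase to activate the new construct, and choose another design if it is present.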